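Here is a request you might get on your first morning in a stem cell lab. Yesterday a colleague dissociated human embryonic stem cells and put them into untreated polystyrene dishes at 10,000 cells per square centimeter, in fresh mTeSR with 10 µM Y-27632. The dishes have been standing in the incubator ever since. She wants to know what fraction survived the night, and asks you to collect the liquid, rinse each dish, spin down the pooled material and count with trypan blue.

A hasty count of the liquid would underestimate survival if living cells had stuck to the dish. That does happen on untreated plastic, when sparse cells have both continuous ROCK inhibition and fibroblast-conditioned medium. They attach and grow mostly apart.

But look at her medium. She used fresh mTeSR, in which these cells fail to attach to untreated plastic even with Y-27632. The survivors will be in the liquid, so go ahead as she asked. Collect, rinse, spin and count, then divide the total number of live cells by the number seeded.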